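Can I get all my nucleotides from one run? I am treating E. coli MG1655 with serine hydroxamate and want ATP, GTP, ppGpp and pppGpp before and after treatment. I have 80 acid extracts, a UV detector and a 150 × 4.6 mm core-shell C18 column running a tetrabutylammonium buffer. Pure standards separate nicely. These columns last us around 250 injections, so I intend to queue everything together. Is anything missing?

**Best answer:** Your queue needs EDTA washes, and you may need a second column.

Long before C18 wears out, sometimes by injection 30–50, ppGpp can develop a flat component beneath its sharp peak. Counting only the sharp part gives an underestimate of unknown size. Bound divalent metals are the suspected cause, since EDTA reverses it, and ordinary solvent cleaning removes them poorly.

If your column is rated for pH 8, try this every 20–25 injections:

1. Run 20 mL of 5% acetonitrile.
2. Follow with 20–30 mL of 50 mM EDTA, pH 8.0.
3. Immediately clear it with 30 mL of 5% acetonitrile so that it cannot precipitate.
4. Do your organic wash and re-equilibrate with ion-pair buffer.

Wash sooner if a ppGpp standard, run every ten injections, loses its shape.

Even then, pppGpp and untreated ppGpp may be invisible in extracts. Spike some at the expected levels. If you cannot quantify those, move both compounds to strong anion exchange (5 µm, 150 × 4.6 mm), using 0.36 M ammonium phosphate, pH 3.4, with 2.5% acetonitrile at 1.5 mL/min and detection at 252 nm.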